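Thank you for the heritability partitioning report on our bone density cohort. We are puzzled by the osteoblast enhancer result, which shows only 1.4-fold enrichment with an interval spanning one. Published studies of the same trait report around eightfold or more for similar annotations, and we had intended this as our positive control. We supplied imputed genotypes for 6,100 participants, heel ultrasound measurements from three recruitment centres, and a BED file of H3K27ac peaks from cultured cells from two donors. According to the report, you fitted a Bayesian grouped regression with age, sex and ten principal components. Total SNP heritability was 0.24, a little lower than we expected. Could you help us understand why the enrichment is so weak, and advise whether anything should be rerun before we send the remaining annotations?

The likeliest explanation is limited power: 6,100 participants is small for partitioning, and a grouped model can shrink a small annotation towards no enrichment. Please check the interval's upper limit first. If it approaches eight, the result is inconclusive. If it is near two or three, a systematic cause is more likely:

- The peaks and genotypes may use different genome builds, which pushes enrichment towards one. Confirm both builds, inspect peaks at RUNX2 and SP7, and lift over if necessary.
- The annotation may be diluted or incomplete, given two cultured donors. Compare its SNP coverage with the published annotations, and try public osteoblast peaks from ENCODE.
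- Recruitment centre was not among the listed covariates. Device differences could lower heritability, although they would explain little of the missing enrichment. Add centre and device, and standardise measurements within centre.

We recommend one rerun before you send the remaining annotations, with builds verified, centre included, and conserved regions as a second positive control.

The quickest independent test is stratified LD score regression of your peaks against public UK Biobank heel bone density summary statistics, using the baseline-LD model. Strong enrichment there would point to cohort size or our model, while weak enrichment would implicate the BED file. If power is the limit, use that approach for the remaining annotations too. If the gap remains unexplained, we can simulate eightfold enrichment on your genotypes and see how much our model recovers, since it may credit some enhancer signal to linked SNPs outside the peaks.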